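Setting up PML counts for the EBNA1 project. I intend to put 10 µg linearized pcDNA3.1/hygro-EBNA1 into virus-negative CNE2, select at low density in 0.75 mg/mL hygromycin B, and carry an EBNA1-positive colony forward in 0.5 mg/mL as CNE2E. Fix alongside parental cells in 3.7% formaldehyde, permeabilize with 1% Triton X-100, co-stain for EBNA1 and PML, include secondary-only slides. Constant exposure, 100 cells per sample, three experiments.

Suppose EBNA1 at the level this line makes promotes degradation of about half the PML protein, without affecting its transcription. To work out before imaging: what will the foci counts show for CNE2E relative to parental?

CNE2E comes from one colony and is kept in hygromycin, while the parental cells are an unselected population, so EBNA1 isn't their only difference. Could that hide the effect? The clone would need to start with enough extra PML to offset a twofold loss. Clones do vary, but I have no reason to expect a shift that large in that direction, and resistant cells inactivate hygromycin, so maintenance selection should add little stress.

PML is the scaffold of these nuclear bodies, and unchanged transcription won't replace what is degraded. Halving the protein should leave fewer bodies and push some faint ones below the detection threshold at constant exposure. Formaldehyde fixation preserves them through the Triton step, which both lines receive anyway.

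I expect clearly fewer PML foci per nucleus in CNE2E, with the remaining ones probably dimmer. The distributions will overlap, and the mean needn't fall by exactly half, since bodies can shrink as well as disappear. Counting 100 cells per sample in three experiments should comfortably reveal the drop.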